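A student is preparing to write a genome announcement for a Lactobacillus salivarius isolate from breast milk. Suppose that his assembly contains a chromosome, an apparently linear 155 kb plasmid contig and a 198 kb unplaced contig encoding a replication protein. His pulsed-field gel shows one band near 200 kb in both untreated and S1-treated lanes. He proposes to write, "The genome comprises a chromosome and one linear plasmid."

**1. Why might his sentence omit a replicon?**

The 198 kb contig could be a circle that is held in the well until S1 opens it, and then runs with the other plasmid. The different contig lengths do not prevent this, since an apparently linear plasmid can assemble around a quarter below its size on a gel.

**2. How should he obtain the number for the announcement?**

He should test the larger contig by outward PCR and sequence the junction. He then needs a unique probe for each candidate, free of cross-hybridization, on blots of equally loaded untreated and treated lanes that include the wells. If S1 shifts one signal from the well onto the other plasmid's band, he counts both. The number is exact when blots and assembly account for the same replicons.

**3. What would justify "linear"?**

Banding in both lanes would not, as some circles do that. He should cut the plasmid once, far from its putative ends. If one full-length fragment results, he should write "circular". If it splits into two shorter fragments, one or both detected by his probe, he should write "linear".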